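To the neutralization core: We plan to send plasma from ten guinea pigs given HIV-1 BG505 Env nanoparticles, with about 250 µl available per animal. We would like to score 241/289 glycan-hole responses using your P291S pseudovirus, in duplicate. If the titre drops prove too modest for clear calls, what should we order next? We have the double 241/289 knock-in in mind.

Thank you for checking. Both orders would identify a target by what disappears when one area is modified. Modifications often spill over onto other functions, making the chosen one seem responsible for too much. Yeast researchers who delete FLO11 to study smooth colonies see many expression changes that an equally smooth mutant lacks, possibly because the deletion also disturbs signalling. It takes a different alteration to expose the excess.

In your assay, the spillover is onto C3/V4, whose antibodies are also blocked by P291S. The double knock-in presumably shares this fault, so even a larger drop could overstate the hole response.

Please order the 241, 289 and 465 knock-ins separately. Given your volumes, prioritize the 339 and 357–360 mutants alongside them, adding 392 if possible. We will include hole and broadly neutralizing controls, and flag titres below half the parent's.

Loss at 241 with C3/V4 mutants spared favours the hole, though fusion-peptide antibodies remain possible. Loss at 357–360 plus 339/392, sparing 241, favours C3/V4. Loss at 357–360 plus T465N, largely sparing both hole knock-ins, tentatively favours C3/465. If both 241 and C3/V4 changes matter, we will score each separately.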